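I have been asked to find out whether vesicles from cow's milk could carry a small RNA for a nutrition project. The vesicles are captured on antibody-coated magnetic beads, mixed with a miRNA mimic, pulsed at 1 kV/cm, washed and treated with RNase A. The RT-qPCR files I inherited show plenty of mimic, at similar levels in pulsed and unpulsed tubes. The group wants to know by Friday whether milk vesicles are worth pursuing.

A quick verdict of "no loading" could be wrong, because mimic stuck to beads survives washing and RNase well enough to hide uptake. I will first block the vesicle-coated beads with 25 µg/mL poly(A) RNA for 5 minutes, leave it in, and only then add mimic. With that background reduced, I will compare 0, 1 and 3 kV/cm, since the strongest field may load more. These settings are unproven for milk vesicles, so I must check that blocking lowers the unpulsed signal and that enrichment climbs with field.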